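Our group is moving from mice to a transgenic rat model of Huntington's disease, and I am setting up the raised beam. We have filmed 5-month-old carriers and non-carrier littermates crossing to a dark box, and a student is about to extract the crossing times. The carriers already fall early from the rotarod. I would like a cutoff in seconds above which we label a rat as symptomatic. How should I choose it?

An upper time limit assumes that affected rats will be slow, and it would miss any that rush across badly. In mice, a rotarod deficit can coexist with unusually quick finishes. This applies to BACHD animals on poles and beams from 2 to 12 months, and to young N171-82Q animals on the pole. Other models tend to be slow. Even the mouse evidence differs between labs, so you will need to find the direction for your own rat line, age and beam.

Have your student score the films blind to genotype, recording the delay before starting, the time spent crossing, foot slips and falls. Plot crossing time against slips for each rat, and compare genotypes with two-sided tests. Check whether the difference remains among controlled crossings, noting exclusions by genotype, and among carriers within two standard deviations of mean control weight.

Base the symptomatic label on slips relative to littermates, supported by rotarod performance. Add a time limit only if slowness proves to track impairment in your colony. A rat that crosses quickly while repeatedly losing its footing should still be flagged.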